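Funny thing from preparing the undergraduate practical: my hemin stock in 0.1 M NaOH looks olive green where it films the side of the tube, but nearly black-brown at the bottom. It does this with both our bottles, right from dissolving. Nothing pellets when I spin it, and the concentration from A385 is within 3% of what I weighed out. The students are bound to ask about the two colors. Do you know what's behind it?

That is a path length effect called dichromatism, and your stock is fine. Alkaline hemin absorbs violet and blue very strongly, with weaker absorption across the rest of the visible range and a band near 610 nm. A thin film removes mainly the blue and some orange, so what gets through looks olive green. In a deep layer the green is absorbed too, leaving only a little far red, which looks brown to black. Because transmission falls exponentially with depth, the hue changes as well as the brightness. Pumpkin seed oil does the same thing.

You can show the students in a minute:

1. Press a drop between two slides over white paper, and compare it with the full tube.
2. Dilute some stock about a hundredfold in 0.1 M NaOH. The whole tube should now resemble the film, since lowering concentration acts like shortening the path in the Beer-Lambert law.

Make the stock fresh on the day and wrap it in foil, as alkaline hemin changes on standing.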